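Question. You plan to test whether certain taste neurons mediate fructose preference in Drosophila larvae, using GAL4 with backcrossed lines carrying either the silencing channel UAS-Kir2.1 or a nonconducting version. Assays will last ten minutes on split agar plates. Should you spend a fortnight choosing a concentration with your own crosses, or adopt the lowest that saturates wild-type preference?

Model answer. The borrowed concentration was calibrated without the silencing construct. A construct may impair its carrier even when undriven, in ways that a disabled copy does not, so conditions adequate for wild type can expose an unrelated deficit. Here that would falsely implicate the taste neurons.

This is only a suspicion for Kir2.1 and fructose. However, active UAS-TNT can apparently reduce larval odor attraction by itself, despite backcrossing and a saturating dose, making its inactive counterpart an insufficient control.

Spend the fortnight. Cross each channel line to the background strain, and test these and driver with nonconducting channel across concentrations. Fix the lowest giving strong, similar preference in all three. Then run all four genotypes together and, as with TNT, require silenced larvae to differ from both the driven inactive control and the undriven active one.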